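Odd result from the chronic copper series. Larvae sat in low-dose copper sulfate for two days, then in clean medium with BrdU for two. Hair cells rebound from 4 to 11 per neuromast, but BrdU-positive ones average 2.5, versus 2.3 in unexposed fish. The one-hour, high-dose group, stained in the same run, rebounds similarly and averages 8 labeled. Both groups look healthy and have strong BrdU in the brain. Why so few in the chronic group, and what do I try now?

Most likely the divisions happened before the BrdU arrived. Regeneration starts within a day of damage, so precursors could divide during the two days in copper, then mature unlabeled after washout. Your acute group did its dividing in BrdU.

Repeat with BrdU during exposure only, recovery only, and throughout, using your current concentration, about ten larvae each and matched unexposed controls. Fix all three after the same two days of recovery. Normal growth labels some hair cells too, so the exposure-only arm needs to clearly exceed its controls to confirm it.

Also fix some larvae at washout and stain for parvalbumin or otoferlin. If you counted with a vital dye, injured survivors may simply have regained uptake, and the antibody will show well over four cells.

If loss is real and continuous BrdU still labels few, test direct conversion of supporting cells by time-lapse imaging.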